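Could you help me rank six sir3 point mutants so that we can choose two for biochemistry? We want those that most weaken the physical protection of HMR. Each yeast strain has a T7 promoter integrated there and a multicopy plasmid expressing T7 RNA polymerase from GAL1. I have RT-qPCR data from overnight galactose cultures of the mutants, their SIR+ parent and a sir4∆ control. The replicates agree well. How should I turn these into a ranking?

Collect new RNA after a short induction before you rank anything. Silenced HMR blocks T7 polymerase strongly at first but leaks under prolonged exposure. Repression on the order of a hundredfold at two hours can shrink to a few-fold in galactose-grown cells. Your parent may therefore already resemble a defective mutant, leaving little room to separate the alleles.

1. Restreak all eight strains from stocks onto plates without galactose.
2. Grow three independent overnight starters of each at 30°C in selective synthetic medium with 2% raffinose. Avoid glucose here because it delays induction.
3. Dilute to OD600 0.15 in the same medium, grow to 0.7 and take an uninduced sample.
4. Add prewarmed 20% galactose to a final 2%.
5. Harvest at 0.5, 1, 2, 4 and 8 hours, holding OD600 near 0.7–0.8 with warm galactose medium. Promptly snap-freeze separate RNA and protein pellets and store them at −80°C.
6. Reverse-transcribe total RNA with random primers, since T7 transcripts seem only partly polyadenylated.
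7. For each strain and time, calculate fold repression as (reporter/control in sir4∆) divided by (reporter/control in that strain), using a stable control transcript.

Run the parent and sir4∆ first. Two hours is the likely comparison point, but that timing rests on one locus and one expression design, so confirm that sir4∆ is then strong while the parent remains near baseline.

Immunoblot the polymerase at every time, because a poorly induced mutant would look well protected. Include strains without polymerase to measure background transcription from derepressed HMR. Dilute sir4∆ RNA to find your detection limit, and give a lower bound on repression for anything below it.

Finally, rank the alleles at one shared early time and state that time. The two with the lowest repression are your candidates, provided their separation from the others exceeds the replicate scatter.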